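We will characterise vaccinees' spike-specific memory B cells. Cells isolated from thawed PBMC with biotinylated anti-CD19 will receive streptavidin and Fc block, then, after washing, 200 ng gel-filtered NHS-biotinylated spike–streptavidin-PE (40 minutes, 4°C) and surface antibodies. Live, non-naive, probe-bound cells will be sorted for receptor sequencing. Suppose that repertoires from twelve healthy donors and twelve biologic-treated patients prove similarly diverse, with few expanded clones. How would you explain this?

Spike-specific memory can be polyclonal, but this interpretation depends on the probe binding through the B cell receptor. Rare cells recognising PE or streptavidin are the usual contaminants, and this staining sequence creates a much larger problem.

Every isolated cell carries biotinylated anti-CD19. The added streptavidin covers that biotin, but it is tetravalent, so it leaves vacant biotin-binding sites on the cell. NHS labelling puts multiple biotins on each spike, some of which will remain exposed after complexing with streptavidin-PE. With no biotin quench, and free biotin removed by gel filtration, the probe can attach to any B cell through CD19. Genuine spike-specific cells, roughly 1% of memory cells or fewer, would be swamped.

Staining of naive or pre-pandemic B cells would confirm this. Use negative selection, or saturate the streptavidin with free biotin and wash before staining, and gate on two differently labelled spike probes.

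Most likely, both sorts sampled the general memory pool, which is diverse with few expanded clones. Their similarity would not show that treatment preserves the spike-specific repertoire.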